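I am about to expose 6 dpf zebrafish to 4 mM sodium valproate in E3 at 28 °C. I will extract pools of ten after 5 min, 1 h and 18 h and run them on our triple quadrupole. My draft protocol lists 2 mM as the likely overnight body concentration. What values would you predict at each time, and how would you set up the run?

I would budget for roughly 30, 100 and 30 µM, respectively. Your overnight figure assumes steady accumulation toward the bath level. However, this largely ionized drug enters poorly, and the balance of uptake and elimination can shift enough to erase most of the early rise. Reports from different groups disagree, so treat my numbers as predictions to test.

1. Prepare matrix standards equivalent to 4–400 µM in tissue, allowing for dilution during extraction.
2. Add harvests at 30 min, 3 h and 8 h to bracket the peak, and run the series on three days.
3. Rinse every pool for 15 seconds in 1% bovine serum albumin. Include larvae that are only dipped and rinsed, since carrying over 1% of their volume would add 40 µM.
4. Divide ng/g, expressed as valproic acid, by 144.2 to obtain µM, assuming 1 g/mL.
5. Plot the points, and fit a plateau only if they level off.

If the overnight value drops, examine bath concentration, pH, larval condition and metabolites. Metabolism is an unproven explanation, and toxicity could contribute.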